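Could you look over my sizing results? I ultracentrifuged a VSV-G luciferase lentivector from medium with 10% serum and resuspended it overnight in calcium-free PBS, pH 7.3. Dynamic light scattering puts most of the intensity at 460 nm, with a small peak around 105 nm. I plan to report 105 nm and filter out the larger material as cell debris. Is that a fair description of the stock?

Reporting only 105 nm would probably omit much of your vector, and filtering could cost about half its p24 capsid protein. When serum is scarce relative to virus, these particles form clusters of roughly your larger size, even without calcium.

Start by reading the unfiltered stock, PBS and an identically processed mock harvest at one attenuation and measurement position. Compare their correlation curves.

The decisive experiment is to prepare neat, threefold and tenfold dilutions with 0%, 1% and 10% serum, allowing for carryover and holding pH below 7.4. For each, divide large-peak intensity by small-peak intensity. Clusters should give a falling ratio as serum per virion increases. Dilution in PBS alone is unlikely to separate them.

Since serum adds small-particle scattering, confirm on spare aliquots that the treated sample keeps its signal through a 0.2 µm filter. Also check whether anti-VSV-G antibody and magnetic beads deplete the original large peak.

If both checks agree, report self-aggregated vector with some free virions. The mechanism is unsettled, and the clusters may still be active.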